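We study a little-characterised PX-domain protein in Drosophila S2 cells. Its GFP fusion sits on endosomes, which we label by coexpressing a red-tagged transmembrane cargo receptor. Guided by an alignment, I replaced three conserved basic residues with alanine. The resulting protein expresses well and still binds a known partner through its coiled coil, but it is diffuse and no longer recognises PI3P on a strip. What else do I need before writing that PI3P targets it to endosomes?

Above all, split the triple mutant and check whether any of those residues supports association with an endosomal protein. Good expression and a working coiled coil tell you nothing about partners of the PX domain itself.

Human TKS5 illustrates the risk. Its standard "lipid-binding" mutant changes two arginines. R42A alone removes detectable lipid binding, with MT1-MMP association retained and only a small loss from endosomes. R93A alone largely spares lipid binding, yet eliminates that association and endosomal recruitment. Your alignment cannot tell you whether the fly residues divide the work similarly.

1. Make each of the three substitutions separately.
2. Assay each for lipid binding and for co-immunoprecipitation with candidate endosomal partners, using both the whole protein and the PX domain alone. Include your red receptor, since a marker can be the recruiter. Look for mutants that lose one activity and keep the other, which also argues against gross misfolding. Confirm blank strips with liposomes, as strips can miss residual binding.
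3. Quantify GFP intensity in segmented endosomes at comparable expression. Hold receptor levels steady too, because excess receptor may drive recruitment. A punctate-or-diffuse score can miss partial effects.
4. Inhibit VPS34 while filming wild type. In mammalian cells, 6 µM SAR405 works within 15 minutes, but verify depletion in S2 cells with a PI3P reporter. A probe for a different lipid should stay in place.
5. If a transmembrane partner emerges, remove the endogenous copy and compare rescue by full-length and cytosolic-tail-deleted versions. Leftover native protein can disguise a strict requirement.

Claim a lipid contribution if a mutant that retains partner association loses recruitment and the inhibitor agrees. Claim both inputs if the association mutant and tail deletion also reduce it. The functions may prove inseparable in your domain. Your present data show that targeting needs an intact PX domain, leaving the role of PI3P open.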